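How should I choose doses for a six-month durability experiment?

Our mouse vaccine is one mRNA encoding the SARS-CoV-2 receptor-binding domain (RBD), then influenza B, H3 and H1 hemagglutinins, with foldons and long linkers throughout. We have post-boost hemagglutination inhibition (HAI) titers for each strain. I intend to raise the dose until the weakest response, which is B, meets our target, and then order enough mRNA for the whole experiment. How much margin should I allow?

Best answer: Rebuild before choosing a dose, because you may be compensating for antigen order. Put B hemagglutinin straight after the signal peptide, followed by H3, H1 and RBD. A leading RBD can reduce HAI against B and neighboring H3 despite flanking foldons and long linkers, and more mRNA may not recover it. Your repeated foldons can stay, but they do not make positions equivalent.

The evidence is thin, so compare all three HAI responses with those from an RBD-free fusion. Then set your dose and margin by titrating the reordered construct.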